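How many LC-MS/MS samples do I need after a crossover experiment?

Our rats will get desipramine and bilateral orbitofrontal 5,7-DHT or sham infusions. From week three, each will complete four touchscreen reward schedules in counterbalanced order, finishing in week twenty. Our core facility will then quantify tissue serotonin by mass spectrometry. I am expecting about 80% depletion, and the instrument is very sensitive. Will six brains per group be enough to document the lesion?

At week twenty, you should expect approximately sham concentrations. Your 80% figure belongs to about week three. Cortical infusions leave most raphe cell bodies alive, and orbitofrontal serotonin can be fully restored by about three months. Neither a better detector nor more brains will find a deficit that has gone.

Add a satellite cohort with identical surgery and its own shams, and take its tissue when the critical testing starts. For 80% power at a two-sided alpha of 0.05, use n ≈ 16 × (SD/difference)² + 1 per group. If your SD were 35 percentage points, an 80-point difference would call for five each, plus spares. Measure noradrenaline, dopamine and adjacent cortex too, comparing raw concentrations with shams.

Recovery also affects your crossover, because later periods may test rats whose serotonin has returned. Move the essential comparison forward, and add another satellite collection if you need to claim sustained depletion. The time course rests on sparse evidence, so check it under your conditions. Finally, keep rats with normal terminal readings in the analysis.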